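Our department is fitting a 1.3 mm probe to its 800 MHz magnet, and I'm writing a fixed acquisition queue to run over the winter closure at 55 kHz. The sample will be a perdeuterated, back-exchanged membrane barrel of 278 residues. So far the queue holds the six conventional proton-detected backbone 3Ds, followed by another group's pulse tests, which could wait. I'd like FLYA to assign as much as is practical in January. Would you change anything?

Postpone the pulse tests and put two more experiments in their place. Your present queue is likely to leave about three quarters of this barrel without confident FLYA assignments, even if the new probe gives excellent lines. Append either the two 4Ds, (H)COCANH and (H)(CO)CACONH, or the two nitrogen-linking 3Ds, (H)N(CO)(CA)NH and (H)N(CA)(CO)NH. Either choice should lift the assigned share to around half, whereas a still longer queue would gain comparatively little. In January, give FLYA all eight peak lists and check its links against the data.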